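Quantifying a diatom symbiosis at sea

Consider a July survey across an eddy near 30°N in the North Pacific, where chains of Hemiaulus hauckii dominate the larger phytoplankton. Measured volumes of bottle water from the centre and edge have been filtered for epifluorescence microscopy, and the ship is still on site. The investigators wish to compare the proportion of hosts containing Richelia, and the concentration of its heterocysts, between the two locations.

Score the symbionts in living cells gently crushed on glass, and use the filters to count their hosts. In these blooms Richelia may emit only red fluorescence, resembling chloroplasts, and interference from the membrane conceals it. An almost fully colonised population can therefore look empty, even beside Rhizosolenia with bright orange symbionts.

At each location, take a gentle net tow and mount fresh material in seawater. Count cells from many chains before pressing the coverslip to spread their contents. Using optics that transmit red, identify Richelia as a trichome with a terminal heterocyst, and record its colour and heterocyst number. Accept a negative only when the contents are dispersed, and list unreadable cells separately. Prevalence is the positive fraction of scored hosts, and abundance follows:

Heterocysts per litre = bottle hosts per litre × prevalence × mean heterocysts per positive host.

This assumes that the tow ratios are uniform with depth. The evidence comes from one region, so compare filters, intact cells and crushed cells at the outset and in each new water mass.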